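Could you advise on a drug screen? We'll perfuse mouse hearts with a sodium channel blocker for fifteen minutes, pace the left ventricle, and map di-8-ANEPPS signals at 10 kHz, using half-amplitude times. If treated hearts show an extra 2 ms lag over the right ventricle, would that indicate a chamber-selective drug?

You would be locating an effect from light that may have several sources, and unseparated sources get attributed to whichever one you meant to measure. Selenium stuck to the outside of algae is likewise scored as internal when whole cells are extracted.

Your outside contributor is probably the septum, glowing through the thin right wall, and you could blame the drug for it. Under left ventricular pacing, even untreated hearts often have a second, slower phase in their right-sided upstrokes, making half-amplitude times roughly 2 ms late. If the drug delays that phase further or makes it more common, that could be your entire result.

Examine upstroke shapes before and after dosing, and retime everything at the derivative peak on the first rise. Expect about half the error to survive. Since uniform slowing also lengthens the lag, claim selectivity only if treatment slows conduction proportionally more on the right than on the left and unipolar electrograms confirm it.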